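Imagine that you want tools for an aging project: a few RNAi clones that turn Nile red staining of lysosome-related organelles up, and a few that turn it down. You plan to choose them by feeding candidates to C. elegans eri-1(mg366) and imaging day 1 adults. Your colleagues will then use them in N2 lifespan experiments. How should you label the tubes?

You would probably write "up" or "down" and warn your colleagues to expect a gentler effect. For many tubes, you'd be right. But think about obr-2. You would label it "up," since that is what it does in eri-1, and in their N2 worms it would turn the staining down. They would read their experiment backward. We know such reversals happen, even though we can't yet explain them.

So before you hand anything over, feed your chosen clones to N2 in four biological replicates. Ask whether each falls on the same side of empty vector in both strains. If one doesn't, grow the two strains together on separate plates seeded from one culture, and image them at the same stage. Include vector, include pgp-2 RNAi to show you can detect a decrease, and make sure the animals are adults with intact guts.

When the conflict survives all that, you need a mutant or rescue before calling the gene a positive or negative regulator. Keep the clone, and write both strains and both directions on its tube.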